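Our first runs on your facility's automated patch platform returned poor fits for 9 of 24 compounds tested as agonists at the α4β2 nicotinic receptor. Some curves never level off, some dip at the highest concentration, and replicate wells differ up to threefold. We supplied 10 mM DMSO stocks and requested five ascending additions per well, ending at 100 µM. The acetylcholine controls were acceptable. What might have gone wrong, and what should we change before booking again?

The likeliest problem is desensitization accumulating over the five additions. α4β2 recovers slowly from many agonists, so later responses shrink even when acetylcholine, which washes off quickly, behaves well. Switch to one concentration per well, normalized to a preceding maximal acetylcholine pulse (typically 1 mM), with at least four wells per concentration. This should also reduce scatter from differing expression.

The dips could also be channel block, common with nicotinic agonists near 100 µM. Before rebooking, ask us for the raw traces. A rebound on washout suggests block, whereas a dip that disappears in previously unexposed wells indicates desensitization. If block persists, fit a bell-shaped model.

Curves that never plateau may reflect weak potency or the receptor's two stoichiometries, which five points cannot resolve. Use eight to ten half-log concentrations, and report the response at the highest concentration instead of an EC50 if there is still no plateau.

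Your top concentration also contains 1% DMSO, and some compounds may precipitate. Check solubility in recording buffer and match DMSO throughout, ideally at 0.3% or less, which needs stocks of about 33 mM.

Start with a pilot comparing both protocols on three problem compounds plus nicotine, excluding wells with unstable seals or small reference currents. Any that still misbehave are best resolved by manual patch with fast perfusion.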